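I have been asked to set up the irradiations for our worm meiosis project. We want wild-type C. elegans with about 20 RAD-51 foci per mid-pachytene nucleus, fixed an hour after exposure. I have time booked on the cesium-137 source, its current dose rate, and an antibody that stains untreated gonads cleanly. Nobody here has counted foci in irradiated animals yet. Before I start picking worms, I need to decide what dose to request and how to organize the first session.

I should base the dose on focus counts, starting near 21 Gy, and let a pilot settle the final value. At one hour, I can expect roughly 12 foci at 10 Gy and 25 at 30 Gy, endogenous foci included. That gives:

Dose in Gy ≈ (target foci − 5) / 0.7

Dividing 20 by the standard 2 to 2.3 breaks per nucleus per Gy would suggest 9 or 10 Gy and leave me with a dozen foci at most. Those yields come from crossover markers and mammalian cells, and they overpredict induced foci about threefold. Fewer breaks may form, or some may be repaired quickly or without RAD-51, so I will report my counts only as foci.

The formula comes from one laboratory and covers roughly 10 to 30 Gy. Results elsewhere are mixed, so I will check it as follows.

1. I will give 0, 10, 20, 30 and 45 Gy at 22 to 24 hours after L4 and fix one hour later. Each dose needs at least six gonads across two biological replicates.
2. I will score mid-pachytene only, since premeiotic and late pachytene nuclei show fewer foci, and skip heavily stained apoptotic nuclei.
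3. I will count in deconvolved 3D stacks with 0.2 micrometer steps, dividing the length of any merged track by the mean diameter of one focus.
4. I will interpolate the dose for 20 foci and confirm it in an independent batch.

If we need normal positions too, I will trace stained axes and split them into thirds. About 80% of foci should lie in the outer thirds, against 67% for an even spread. That bias is essentially gone by 60 Gy, so I would stay at or below 30 Gy. Any change of strain, recovery time or imaging method means recalibrating.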